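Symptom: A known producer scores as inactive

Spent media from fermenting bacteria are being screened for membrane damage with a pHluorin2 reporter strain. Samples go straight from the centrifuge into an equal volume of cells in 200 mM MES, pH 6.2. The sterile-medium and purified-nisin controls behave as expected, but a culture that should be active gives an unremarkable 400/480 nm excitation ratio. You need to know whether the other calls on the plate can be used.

Possible cause: Acidic medium containing lactate can weaken fluorescence and remove both excitation peaks, even at this buffer strength. Positive and negative calls are then equally suspect.

Remedy: Bring the samples to pH 6.2 using NaOH and rerun the plate, adding excitation at 440 nm. Use a well's ratio only when its 440 nm signal falls below the mean of its 400 and 480 nm signals. Mark other wells invalid, measure their pH and repeat them.

Verification: The mechanism and frequency of this fault remain uncertain. Confirm it by scanning reporter cells in untreated and neutralized producer medium.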